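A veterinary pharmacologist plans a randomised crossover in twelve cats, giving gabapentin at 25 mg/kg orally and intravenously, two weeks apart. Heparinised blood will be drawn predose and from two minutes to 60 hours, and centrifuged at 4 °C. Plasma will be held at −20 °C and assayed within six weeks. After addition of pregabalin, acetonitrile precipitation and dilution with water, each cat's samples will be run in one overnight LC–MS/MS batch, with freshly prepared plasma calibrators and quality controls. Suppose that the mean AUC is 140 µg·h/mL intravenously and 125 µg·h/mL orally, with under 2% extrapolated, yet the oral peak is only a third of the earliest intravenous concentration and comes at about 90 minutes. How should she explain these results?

My first question is whether gabapentin could have been lost in the freezer, on the bench or in the autosampler, lowering the oral peak. It can cyclise to a lactam, but that is very slow in cold plasma, and six weeks at −20 °C plus one overnight run is undemanding. To explain this pattern, about two thirds would have to vanish from the oral peak samples while sparing the intravenous samples handled alongside them. With nearly equal AUCs, I can dismiss that.

Could the sampling distort the areas? Starting at two minutes misses little of the intravenous curve, and under 2% extrapolation means the tail is covered. It also tells me that two weeks is ample washout.

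So do the peaks and areas really conflict? At two minutes, the intravenous dose is still concentrated in blood and well-perfused tissues. The oral dose arrives gradually, and by 90 minutes much has spread through body water and some has been excreted. Peak height depends on these rates, whereas AUC depends on the amount reaching the circulation and on clearance.

I would have her report high oral bioavailability, 125/140 or about 89%, with the lower, later peak explained by absorption proceeding alongside distribution and elimination. Clearance is roughly 0.18 L/h/kg, or 3 mL/min/kg. She should calculate the final values within each cat, but the threefold peak difference needs neither poor absorption nor substantial first-pass loss to explain it.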